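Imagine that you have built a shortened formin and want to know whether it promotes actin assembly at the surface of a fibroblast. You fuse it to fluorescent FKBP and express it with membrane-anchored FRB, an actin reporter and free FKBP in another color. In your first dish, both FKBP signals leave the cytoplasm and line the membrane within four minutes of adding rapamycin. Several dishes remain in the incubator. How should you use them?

Most of you would add rapamycin and film the actin, and here you would be right. That approach runs into trouble when the cytoskeleton retains a protein, as it seems to retain full-length DAAM1. Free FKBP then moves while the fusion stays behind, and you need a reversible latrunculin treatment to let it go. But recall your first dish. Both colors moved promptly, so your formin can already reach the anchor, and you can leave the filaments intact.

Record a confocal baseline, add 1 µM rapamycin, and keep filming for tens of minutes. Give a matching dish vehicle alone. For both formin and actin, divide the average brightness in the outermost micron of the cell by the average in the cytoplasm. Look at those two averages individually as well, since a dimming interior can imitate a brightening rim.

If the rim gains actin only after recruitment, your construct promotes accumulation there. To ask whether it builds those filaments itself, recruit an assembly-defective version next.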